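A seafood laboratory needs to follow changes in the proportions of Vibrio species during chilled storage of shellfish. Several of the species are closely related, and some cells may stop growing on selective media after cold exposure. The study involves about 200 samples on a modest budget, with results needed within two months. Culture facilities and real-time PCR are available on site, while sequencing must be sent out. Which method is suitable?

I would use hsp60 (groEL) amplicon sequencing on DNA extracted directly from the shellfish, paired with in-house qPCR for total Vibrio. This marker separates close relatives much better than 16S, and direct extraction captures the cold-stressed cells that selective plates miss. The qPCR shows whether a species with a rising share is growing or just declining more slowly.

1. Sample at least three replicate pools of 10 to 12 animals per time point, including day zero. Avoid enrichment, which distorts proportions.

2. Treat an aliquot of fresh, diluted homogenate with propidium monoazide (PMA) before freezing, to suppress DNA from dead cells. Start at 25 to 50 µM and check it with live and heat-killed spikes, since turbidity weakens the treatment. Keep an untreated aliquot too.

3. Spend the first two weeks testing published Vibrio-targeted hsp60 primers on reference strains and about a dozen samples. Confirm from reference sequences that the amplicon separates your species, and report inseparable pairs together.

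4. Send everything by week four for one 2 × 300 bp run, aiming for 20,000 to 50,000 reads per sample, with extraction blanks and even and uneven mock communities made from counted cells. Book now, as turnaround is often two to four weeks, and check whether your amplicon is short enough for the reads to merge.

5. Run the qPCR and assemble a curated reference set while you wait, leaving the final fortnight for analysis.

6. Calibrate the proportions. Reads will probably overstate V. vulnificus and V. cholerae, possibly through primer affinity and their second hsp60 copy. Divide each species' read share by its efficiency (read share over cell share in the even mock), rescale to 100%, and check that this recovers the uneven mock.

If you only need to follow three to five known species, species-specific qPCR with the same PMA treatment is the better choice, being faster, more sensitive and entirely on site. It is also the fallback if Vibrio levels are too low for reliable amplicons, though each assay needs checking against close relatives. Shotgun sequencing would spend most of your budget on shellfish DNA.

It is also worth plating a subset on both selective and nonselective saline agar, so you can relate the results to routine culture counts.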